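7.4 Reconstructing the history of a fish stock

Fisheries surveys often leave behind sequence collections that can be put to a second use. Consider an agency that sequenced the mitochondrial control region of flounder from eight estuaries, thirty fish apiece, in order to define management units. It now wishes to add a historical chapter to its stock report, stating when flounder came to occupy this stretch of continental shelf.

The usual first move is to estimate τ under a spatial expansion model and trust it wherever the fit is acceptable. Acceptance, however, does not establish that only one expansion occurred. Faced with two nonzero mismatch modes, the model generally describes the dominant one. Dominance varies by chance, so estuaries colonized together may receive widely separated ages.

Begin by graphing observed against expected frequencies for each estuary. Add a pooled graph for estuaries not divided by major barriers, even if they are differentiated, and credit only modes that recur within samples. A single consistent mode with a good fit justifies using τ.

Where two recur, keep the estimates separate and simulate both histories with a spatial coalescent program. For successive expansions, fill one grid and then found an empty one with about 50 individuals, taking times from the modes. Judge each history by the mean, 95% envelope and individual curves of 1,000 replicates.

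A supported mode corresponds to mode × g/(2μL) years, where g is years per generation, μ is mutations per base per generation, and L is fragment length. Quote ranges across estuaries and rates. This procedure has had little validation, and the modes could reflect ancient subdivision, so examine haplotype geography and nuclear loci.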